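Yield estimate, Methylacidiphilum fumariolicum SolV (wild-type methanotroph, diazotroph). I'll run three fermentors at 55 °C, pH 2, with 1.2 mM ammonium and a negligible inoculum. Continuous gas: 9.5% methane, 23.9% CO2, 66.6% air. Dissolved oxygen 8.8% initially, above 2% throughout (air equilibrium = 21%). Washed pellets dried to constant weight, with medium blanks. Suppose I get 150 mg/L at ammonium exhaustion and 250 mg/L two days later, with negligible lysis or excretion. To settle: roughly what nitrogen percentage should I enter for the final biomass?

Let's follow a cell through the run. At first it has methane, oxygen and ammonium, and it makes protein-rich biomass. We supplied 1.2 mmol/L of nitrogen at 14 mg/mmol, or 16.8 mg/L. In 150 mg/L of cells, that is 11.2%, a sensible value for growing bacteria.

Then the ammonium runs out while methane keeps arriving. Our cell has nitrogenase genes and plenty of dissolved N2, so could it start fixing nitrogen? To stay at 11.2%, the culture would need another 11 mg/L or so. But nitrogenase is oxygen-sensitive, and SolV needs very low oxygen for diazotrophic growth, roughly below 2% on this scale. Our culture stays above that, and a dilute, stirred suspension offers little shelter from oxygen. Fixation is therefore unlikely to contribute much, and even an extra 1 mg/L would shift our answer by only 0.4 percentage points.

So for two days the cell has carbon and energy but no new nitrogen. Net protein synthesis stalls, and it puts carbon into storage, mainly glycogen in this organism. That explains how dry weight can rise by 100 mg/L without any nitrogen being added, and the granules stay inside intact cells during ordinary washing.

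We should also ask whether warm, continuous gassing strips nitrogen away before the cell can use it. At pH 2, virtually all of it is nonvolatile ammonium, so ammonia loss is negligible. With little lysis or excretion, we can keep essentially all 16.8 mg/L in the pellet.

We divide 16.8 by 250 and enter about 6.7% nitrogen by dry weight, labelled as a mass-balance estimate for nitrogen-starved biomass.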